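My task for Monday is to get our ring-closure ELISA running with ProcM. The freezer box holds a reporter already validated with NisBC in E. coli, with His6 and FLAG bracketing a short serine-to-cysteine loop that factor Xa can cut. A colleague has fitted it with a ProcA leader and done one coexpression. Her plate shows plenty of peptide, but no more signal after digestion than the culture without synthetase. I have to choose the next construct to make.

A synthetase sees the tags on a core as part of its substrate. Changing enzymes therefore reopens my choice of tags, however tolerant ProcM is of natural cores. Highly charged FLAG may block modification here despite suiting NisBC, and redesigning the loop would leave it in place. My next construct will swap FLAG for the more neutral HA and keep everything else. Rescue is plausible but thinly documented, so I will assay both versions with and without ProcM, comparing the percentage of mock-digested signal that survives digestion.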